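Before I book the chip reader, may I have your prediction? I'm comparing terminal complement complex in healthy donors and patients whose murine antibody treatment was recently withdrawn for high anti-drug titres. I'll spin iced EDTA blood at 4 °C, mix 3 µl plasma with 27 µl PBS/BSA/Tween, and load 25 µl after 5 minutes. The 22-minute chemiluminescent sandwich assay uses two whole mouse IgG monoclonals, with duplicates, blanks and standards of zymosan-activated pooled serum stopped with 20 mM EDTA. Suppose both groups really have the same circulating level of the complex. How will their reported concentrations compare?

The complex leaves the circulation at the same concentration in both groups. EDTA and cold largely prevent further formation, the soluble complex stays in the plasma during spinning, and the tenfold dilution and loading treat all samples alike.

Plasma could give a different response from the activated serum calibrator. However, both contain EDTA, dilution reduces matrix differences, and any general bias would affect both groups similarly. It could shift absolute values but is unlikely to separate the groups.

The patients' plasma also carries something that the donors' generally lacks: high titres of human anti-mouse antibodies. These accompany the complex through every step, and BSA and Tween do not neutralise them. On the chip, they can bind the mouse capture antibody with one arm and the mouse detection antibody with another, producing light without any complex between them. A purely anti-idiotypic response might spare the assay, and obstruction of binding can sometimes lower the signal, but responses to a murine drug commonly recognise shared mouse IgG regions. Tenfold dilution is unlikely to overcome high titres. Blanks and standards lack these antibodies, and duplicates will repeat the error.

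The patients will therefore most likely read falsely higher than the donors, by a variable and possibly large amount. Before booking, add excess nonimmune mouse IgG or a dedicated anti-mouse antibody blocker to the diluent for all samples and standards. In the first run, test a few patient samples with increasing blocker and, if possible, an irrelevant isotype-matched capture antibody. Adequate blocking should bring the groups together.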